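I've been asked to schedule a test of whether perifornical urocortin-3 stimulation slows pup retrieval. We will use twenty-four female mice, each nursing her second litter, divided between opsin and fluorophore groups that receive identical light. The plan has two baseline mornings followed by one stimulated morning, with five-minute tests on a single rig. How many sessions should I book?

The light might itself distract them, but it will do so in both groups.

I pause over measuring a learnable behaviour before trying to suppress it, since the measurement could train the animal out of its susceptibility. In virgins, one unstimulated pup encounter can apparently do that, probably by establishing parenting, which is the reason for testing them ON, OFF, ON.

But that requires inexperience that a baseline could take away. These females have already reared a litter and are caring for another all day. Their first encounter is long past, so the reason for stimulating first doesn't apply.

I'll keep the baselines first and book seventy-two sessions, twenty-four per morning. At fifteen minutes each, including tethering, that would be six hours of rig time, so I'll run two batches of twelve, balanced by group, and compare the groups' changes from baseline.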